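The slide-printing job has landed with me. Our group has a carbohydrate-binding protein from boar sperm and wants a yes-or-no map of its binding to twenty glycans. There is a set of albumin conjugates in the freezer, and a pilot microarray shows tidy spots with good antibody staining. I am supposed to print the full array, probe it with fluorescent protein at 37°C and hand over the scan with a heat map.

The "no" entries will take the most work. A dark spot could mean that the protein ignores the glycan, or that this particular conjugate presents it badly. Good antibody staining can't distinguish those explanations, and neither can more replicate spots.

So I need polyacrylamide versions printed beside the albumin ones, plus both carriers without sugar. I'll log structures, spacers and loadings, and verify that both forms stay on the slide. The support for carrier effects is narrow, and I can't assume albumin is the better choice. Paired spots will tell me what matters here.

I'll probe a dilution series at 37°C and another at 4°C, subtracting each spot's own carrier background. Hits get a soluble competition check. I'll also compare glycosyltransferase transfectants with empty-vector cells, remembering that cells display mixtures.

My heat map will have four unaveraged columns, one per carrier and temperature. Any reproducible, specific signal earns a yes, labeled presentation-dependent if the carriers differ. Four blanks with sound controls earn "no detectable binding." Negatives that lack a second carrier or conflict with the cells stay unresolved.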